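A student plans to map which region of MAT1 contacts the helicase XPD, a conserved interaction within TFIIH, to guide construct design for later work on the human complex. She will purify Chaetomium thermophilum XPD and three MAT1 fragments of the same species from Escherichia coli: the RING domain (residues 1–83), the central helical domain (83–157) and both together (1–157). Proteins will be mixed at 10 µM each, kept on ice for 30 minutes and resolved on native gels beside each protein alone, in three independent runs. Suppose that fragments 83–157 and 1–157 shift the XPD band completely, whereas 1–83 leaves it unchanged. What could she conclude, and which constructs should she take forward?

Your three fragments give a consistent pattern: both that contain residues 83–157 shift XPD, and the one lacking them does not. An unchanged band could hide a weak RING contact that dissociates during electrophoresis, or a poorly folded RING fragment. Neither would alter the main result, because the helical domain gives a complete shift by itself.

Since your goal is the human complex, it is fair to ask whether this pattern is peculiar to the fungal proteins. For it to mislead you, the main binding site would have had to move to a different MAT1 domain. That is unlikely for a conserved interaction between orthologues with the same domain organisation. Affinity and exact boundaries may differ, but the binding region should carry over.

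You can conclude that residues 83–157 are sufficient to bind XPD, and that the RING domain is dispensable and shows no stable binding alone under these conditions. Take 83–157 forward as the minimal binding construct, with 1–157 as a longer alternative if it behaves better or you want the RING present for structural work. Choose the equivalent human boundaries by sequence alignment, keeping predicted helices intact, rather than copying the fungal residue numbers.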